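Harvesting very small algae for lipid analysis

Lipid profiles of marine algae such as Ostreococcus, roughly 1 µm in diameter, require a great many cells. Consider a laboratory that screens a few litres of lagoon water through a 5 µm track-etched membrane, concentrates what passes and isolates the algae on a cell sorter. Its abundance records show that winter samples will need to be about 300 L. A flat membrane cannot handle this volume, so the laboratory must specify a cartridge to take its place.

Begin with a pleated polypropylene cartridge rated at 35 µm, and adopt it only after measuring how many cells it delivers.

So coarse a grade seems excessive, since 10 or 20 µm already appears to leave ample clearance. Ratings, however, are not interchangeable between kinds of filter. A track-etched membrane acts as a sieve with distinct pores. Fibrous media make water follow winding paths, along which even very small cells can lodge. At 20 µm, whether spun-bonded or pleated, they may yield only about three-fifths of the cells supplied. A 35 µm pleated element can bring the yield back to the membrane's level, around nine-tenths or better.

To qualify an element, first prepare a dilute suspension of the cultured alga in seawater medium. Process replicate portions through the assembled apparatus at operating flow, some with the candidate and some with the established membrane. Measure the volume V and the flow-cytometric cell concentration C of both feed and harvest, and calculate the recovery R.

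R = (C of harvest × V of harvest) / (C of feed × V of feed)

Next, divide R for the candidate by R for the membrane. Both routes share the concentrator, so this quotient isolates the effect of changing the prefilter. A value near one is satisfactory, whereas a distinctly smaller value calls for a coarser element. Finally, repeat the exercise with lagoon water at the intended volume, as trapped solids can alter retention. Place a bulk order only when this stage is passed.

The price of high recovery is a more mixed harvest, which must be purified by sorting. A laboratory that has no sorter and needs a sharp size cut will not get one this way. The 35 µm grade is also provisional. Support for it is narrow, and it should not be assumed to suit woven screens, larger algae or cells bound to particles.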